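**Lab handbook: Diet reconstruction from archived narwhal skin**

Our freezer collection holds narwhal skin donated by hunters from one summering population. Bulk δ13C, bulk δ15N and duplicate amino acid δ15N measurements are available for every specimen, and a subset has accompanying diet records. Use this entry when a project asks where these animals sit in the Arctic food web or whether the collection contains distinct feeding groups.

1. **Set a benchmark from the diet records.** Expected trophic position (TP) equals one plus the mean prey TP, weighted by dietary share. Everything else depends on this, because the formula below has no controlled feeding trials behind it and performs inconsistently across labs. It is credible for Norwegian killer whale skin but can overshoot in belugas, the narwhal's closest relatives.

2. **Remove undersized peaks.** Put the threshold where duplicates start to separate, so that noise is not read as diet.

3. **Run the reference animals first.** From proline and phenylalanine, calculate TP = 1 + (Pro − Phe − 3.1)/4.5. Extend it to the collection only if it approximates the benchmark. Do not default to glutamic acid, whose spacing from phenylalanine increases too slowly in cetaceans for the conventional equation.

4. **Attach an uncertainty.** Use SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, where sPro and sPhe are analytical standard deviations. Expect roughly 1.5 levels at TP 4.

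5. **Compare only skin from this population.** These specimens share much of their error, whereas rankings across species or tissues can be wrong.

6. **Repeat with 5.5 as everyone's divisor.** This shows sensitivity only, since that figure was tuned retrospectively to fish-eating killer whales.

7. **Examine high phenylalanine before inferring movement.** Regress phenylalanine plus lysine on bulk δ13C and δ15N. Tight relationships point to baseline differences, while loose ones among animals sharing waters favor dietary enrichment.

8. **Find feeding groups by clustering.** TP can overlook small contrasts, and threonine cannot be counted on in skin. Apply Euclidean distance and complete linkage to untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values. Name the clusters from the reference animals, allowing for some misassignment.

9. **Report estimates with collection dates.** Skin records only recent months, so winter feeding may be invisible.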